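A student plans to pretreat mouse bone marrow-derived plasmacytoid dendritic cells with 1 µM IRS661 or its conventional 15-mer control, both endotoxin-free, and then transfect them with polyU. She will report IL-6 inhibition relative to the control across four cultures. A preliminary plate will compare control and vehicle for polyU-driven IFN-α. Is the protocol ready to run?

The reference is to be vetted under one set of conditions and relied on under another. Inertness does not transfer so easily, and an active reference distorts every difference taken from it. Bare steel, for example, can leave a virus largely intact during brief drying yet greatly reduce its recovery after long wet contact, making a good antiviral coating look useless by comparison.

The 15-mer likewise seems harmless in one test only. It barely alters agonist-driven IFN-α, so the preliminary plate will probably pass it. Yet at 1 µM it can raise polyU-driven IL-6 and trigger both cytokines with no agonist, even when endotoxin-free. Unlike steel, it flatters the treatment, and the student would report too much inhibition.

She should substitute an equimolar scramble of IRS661, matched in length, base composition and backbone. Vehicle, scramble and antagonist each need wells with medium, transfection reagent alone and complexed polyU, all assayed for both cytokines. The main experiment can begin once the scramble stays at baseline without agonist and gives a stimulated response close to vehicle's across independent cultures.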